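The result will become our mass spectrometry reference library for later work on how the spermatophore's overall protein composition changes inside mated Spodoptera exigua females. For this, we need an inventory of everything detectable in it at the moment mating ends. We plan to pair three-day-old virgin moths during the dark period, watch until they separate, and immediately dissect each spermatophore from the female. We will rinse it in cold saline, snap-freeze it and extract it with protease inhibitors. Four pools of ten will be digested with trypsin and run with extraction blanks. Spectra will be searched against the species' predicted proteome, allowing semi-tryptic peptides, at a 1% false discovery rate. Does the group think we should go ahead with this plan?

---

Mating in these moths lasts on the order of an hour, so some proteins may already have been cleaved by the time the pair separates. That would matter if we wanted untouched male secretions, but our target is the spermatophore as it stands when mating ends. Earlier processing belongs in that baseline, and the semi-tryptic search can recover peptides with one end cut by a native protease. A few minutes of dissection adds little to that hour, or to the hours over which later changes unfold, and freezing and inhibitors limit further digestion.

Female material could also come along. A surface film ten micrometres thick on a body one millimetre in radius is about 3% of its volume, and rinsing should remove most of that. Traces may remain detectable, but we are not claiming that every protein comes from the male. Female proteins that have entered or bound to the spermatophore are legitimately part of the inventory, while the blanks will reveal laboratory contaminants.

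Next we can ask whether there is enough material. Even at a cautious ten micrograms of protein per spermatophore, each pool would provide a hundred micrograms, against roughly one needed per injection. Forty animals also sample the population well, since a protein present in a tenth of spermatophores has about a 99% chance of entering at least one pool. Rare or poorly soluble proteins may escape detection, but that is an ordinary limit for an inventory of what is detectable.

Finally, allowing semi-tryptic peptides enlarges the search roughly ten- to twentyfold. That costs some sensitivity, but the false discovery threshold adjusts to the larger search. At 1%, we would expect about ten wrong entries per thousand accepted, too few to distort a picture of overall composition, and most real proteins offer several peptides for identification.

None of these effects looks large enough to undermine the library, and the sampling time matches the question. We can go ahead as planned with good confidence.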